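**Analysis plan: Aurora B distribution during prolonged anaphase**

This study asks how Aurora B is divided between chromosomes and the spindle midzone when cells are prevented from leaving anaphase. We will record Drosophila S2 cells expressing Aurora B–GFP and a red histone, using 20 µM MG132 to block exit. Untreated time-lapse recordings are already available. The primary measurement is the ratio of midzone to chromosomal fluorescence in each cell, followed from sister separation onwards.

The use of S2 cells determines the design, because their response to MG132 lags addition by roughly 30–60 minutes. Treatment at separation, although suitable for human U2OS and RPE1 cells, would give us normal exits. Since onset cannot be forecast so early, we will treat a cohort and establish eligibility afterwards.

**Acquisition.** We will register many metaphase cells in drug-free medium, regardless of how close to separation they appear. After one baseline round, we will add MG132 to 20 µM, log the time and keep it present throughout. Every position will be imaged at intervals of about five minutes for at least an hour. Eligible cells may then be imaged faster, continuing until at least two hours after dosing.

**Eligibility.** For each cell, we will calculate:

Lead time = anaphase onset time − MG132 addition time.

Cells with lead times of about 30–60 minutes will be candidates. Early normal exits and persistent metaphases are expected, and both will be counted but excluded from the primary measurement.

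**Window check.** Evidence for this interval is limited, and no yield is established. We will plot outcome against lead time after the first session and fix the interval before measuring Aurora B. Any change of dose or temperature will require a new pilot.

**Confirmation.** Candidates will count as arrested if their chromatids remain separated and condensed, without nuclear reformation, long after controls have exited. Classification will use entire movies, since arrested cells can later resemble metaphases. In a separate dish, we will apply 10 µM RO-3306 after 30–60 minutes of arrest, which should trigger almost immediate exit.

**Measurement.** We will calculate background-corrected ratios only for frames preceding any metaphase-like reorganisation. Traces will be aligned to onset and compared with untreated anaphases. Conclusions will refer to an anaphase-like state with continuing Cdk1 activity.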